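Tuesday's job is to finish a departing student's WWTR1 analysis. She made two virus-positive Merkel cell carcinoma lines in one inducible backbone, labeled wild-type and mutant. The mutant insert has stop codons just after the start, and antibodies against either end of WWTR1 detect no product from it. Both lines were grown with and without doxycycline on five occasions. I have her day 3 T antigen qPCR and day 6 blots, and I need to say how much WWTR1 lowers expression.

My first thought is to use the mutant line as the baseline, so I should consider whether it could move T antigen itself. That would be a real concern with F52A. It is a full-length protein that loses TEAD binding but keeps its other interaction domains, and it can push T antigen up while wild-type pushes it down. Dividing by it would exaggerate the decrease, and I would need a separate neutral line.

Her mutant makes no WWTR1 protein, however. It shares the backbone and the doxycycline exposure, so it is effectively an induced empty-vector control. The straightforward comparison is sound.

For each occasion, I will take log2(induced/uninduced) of normalized T antigen RNA, subtract the mutant value from the wild-type value, and run a two-sided test on the five differences. I will convert the mean and its confidence interval to fold changes, then see whether large T protein agrees. A drop of around half would be unsurprising.

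My summary will state how much WWTR1 protein lowers T antigen. Whether it needs TEAD to do so is a separate question.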